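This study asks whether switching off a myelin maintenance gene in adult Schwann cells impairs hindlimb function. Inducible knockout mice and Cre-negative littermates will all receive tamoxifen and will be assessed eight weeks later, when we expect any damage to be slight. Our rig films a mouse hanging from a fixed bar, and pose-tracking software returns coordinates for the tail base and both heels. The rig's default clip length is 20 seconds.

Recording will be extended to six unbroken minutes per animal, subject to ethical approval and stopping for distress. Mildly neuropathic mice can hold a normal spread for a minute or two before gradually closing their legs, whereas most healthy mice stay spread throughout. However precise the tracking, a default clip could end before any difference appears.

From ventral footage, we will compute the heel-to-heel angle with its vertex at the tail base. Frames showing climbing or twisting will be excluded with genotypes masked. These landmarks are unvalidated, so we will inspect tracking overlays to confirm that they capture visible closure.

The primary outcome will be each mouse's mean angle at 4–5 minutes. Secondary outcomes will be its mean at 1–2 minutes and the late minus early difference. Group comparisons will use one value per mouse for each outcome.

Because these windows derive from a single model at one age, we will also plot every minute. Rotarod and nerve conduction will provide corroboration, and any negative finding will state the suspension time.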